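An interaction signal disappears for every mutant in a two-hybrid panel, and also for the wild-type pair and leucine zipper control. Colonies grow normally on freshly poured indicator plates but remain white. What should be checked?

Check the plates first. A white zipper control means something shared has failed, so the panel says nothing yet about the mutants. With a fresh batch, the likeliest fault is X-gal that was omitted, degraded or added to hot agar, followed by missing IPTG or added glucose, which suppresses the readout in the bacterial cyclase system.

The quickest test is to streak a known Lac-positive strain and the zipper control on the suspect plates and on an older or borrowed batch that works. If the Lac-positive strain stays white only on yours, repour with fresh X-gal at 40 µg/ml, 0.5 mM IPTG and both antibiotics, added once the agar has cooled to about 55 °C. Store the plates in the dark, and incubate at 30 °C for 24 to 48 hours, since 37 °C often weakens the signal.

If the zipper stays white on proven plates, suspect the strain or plasmids. Confirm that the host is BTH101 or DHM1, because cloning strains such as DH5α grow happily but cannot report. Then cotransform cells from the frozen stock with verified T18 and T25 zipper plasmids. Plate untransformed cells too, as failed antibiotics would allow white, plasmid-free growth.

To bypass the plates altogether, run an ONPG assay on induced liquid cultures. Repeat the panel once the zipper is blue and the empty vectors are white.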